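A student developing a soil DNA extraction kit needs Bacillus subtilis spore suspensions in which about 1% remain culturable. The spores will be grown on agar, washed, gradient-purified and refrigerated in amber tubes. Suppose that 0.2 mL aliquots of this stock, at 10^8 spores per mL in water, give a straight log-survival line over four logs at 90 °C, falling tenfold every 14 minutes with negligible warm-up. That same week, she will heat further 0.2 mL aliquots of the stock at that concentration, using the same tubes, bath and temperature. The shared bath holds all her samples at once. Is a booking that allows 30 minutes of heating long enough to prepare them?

A surviving fraction of 1% is a two-log reduction. At 14 minutes per log, this requires 28 minutes at 90 °C and takes the culturable count from about 10^8 to 10^6 per mL. A full 30 minutes gives 2.14 logs, or roughly 0.7% survival. Each 0.2 mL aliquot would retain about 200,000 culturable spores at the target, so sampling fluctuations are negligible.

Curvature could upset this arithmetic, since spores can show an activation shoulder or a resistant tail. Here, however, the measured line is straight over four logs, and the target lies in its middle. No extrapolation is involved. Heat resistance also varies with sporulation conditions and suspending medium, but the same stock is being used at the same concentration. Purified spores refrigerated in water should change very little within a week.

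The remaining issue is whether two spare minutes suffice. Warm-up was negligible with these tubes and this volume. Even fifty aliquots amount to only 10 mL, requiring about 3.5 kJ to warm from refrigerator temperature. That would cool a five-litre bath by less than 0.2 °C before the heater responded. All samples fit at once, so their heating times do not add, and cooling takes place outside the bath. An error of 5% in the decimal reduction time would put survival after 28 minutes between about 0.8% and 1.2%, which still meets the stated need.

Yes, the 30-minute booking is long enough, with high confidence. Heating all the aliquots together for 28 minutes at 90 °C should leave about 1% of the spores culturable.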